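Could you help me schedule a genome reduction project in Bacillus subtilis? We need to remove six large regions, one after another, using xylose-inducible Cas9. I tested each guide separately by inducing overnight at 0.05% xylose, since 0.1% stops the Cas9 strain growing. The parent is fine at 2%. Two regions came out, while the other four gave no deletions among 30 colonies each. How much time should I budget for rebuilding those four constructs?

Budget for a retest first, because you may not need to rebuild them all. Your xylose limit describes growth under constant Cas9 production. Cells can outlast a brief exposure well above it, and guides that seem dead at low induction sometimes work there. Also, zero in 30 only puts the frequency below about 3/30, or 10%.

Grow the four strains with selection and no xylose. Wash them and split each into fresh medium at 0.3%, 0.5% and 0.8% xylose, which brackets five times your arresting level. Omit selection for any marker lost during repair. After one doubling time, spread them on xylose-free plates. Include an uninduced sample and your overnight condition, since the approach has had little testing and the best dose is unknown.

Count survivors, then screen about 300 colonies per condition if you need to detect 1% editing. Verify candidates with primers outside the homology arms and by sequencing.

Build your schedule around the dose that edits best while leaving enough colonies. Reserve rebuilding time for regions that still fail, where the guide or repair may be at fault.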